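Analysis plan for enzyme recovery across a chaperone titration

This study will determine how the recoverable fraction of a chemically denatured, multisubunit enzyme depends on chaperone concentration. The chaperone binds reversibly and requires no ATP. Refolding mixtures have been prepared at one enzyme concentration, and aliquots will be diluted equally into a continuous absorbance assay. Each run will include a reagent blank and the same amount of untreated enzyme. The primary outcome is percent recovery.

Recovery should be calculated from the steepest sustained linear portion of each progress curve, recorded well beyond any lag. Initial velocities would bias the comparison, because largely folded subunits remain inactive while chaperone rebinding delays their association, and this delay increases along the titration.

A pilot at the highest concentration will set the duration, provisionally 30–60 minutes with readings every 10–15 seconds. Acquisition will begin at mixing and continue until acceleration ends, with substrate in sufficient supply.

A moving regression, wide enough to suppress noise, will identify the segment in each curve. Recovery will equal 100 × (S − B)/(N − B), where S and N are the steepest sample and native slopes and B is the blank slope. It will thus include subunits capable of assembly. Lag will be reported as the time where the fit intersects the starting absorbance. Values limited by substrate depletion or product accumulation will be marked as lower bounds.

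Because support comes from GAPDH with trigger factor, we will verify that lag increases with chaperone and that activation is much faster than refolding from denaturant.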